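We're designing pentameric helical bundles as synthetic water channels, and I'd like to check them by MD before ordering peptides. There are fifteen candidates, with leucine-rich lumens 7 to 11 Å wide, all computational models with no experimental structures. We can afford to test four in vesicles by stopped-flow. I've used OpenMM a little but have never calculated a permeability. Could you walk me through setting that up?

The number you want is the single-channel osmotic permeability, pf, which you can get from ordinary equilibrium MD using the collective diffusion method of Zhu, Tajkhorshid and Schulten.

Build each bundle in CHARMM-GUI Membrane Builder with your vesicle lipids (or POPC), about 60 to 80 per leaflet, CHARMM36m, 150 mM salt and water in the pore. Use its OpenMM inputs and staged equilibration, then run unrestrained with the membrane barostat at your assay temperature. Langevin friction slows water, so lower it to about 0.1/ps for production.

Start with three 100 ns replicas per design, probably about a GPU-day or two each. Drop bundles that collapse, splay, fill with lipid tails or stay dry. Drying is your main risk, because leucine lumens of this width can empty, so record the fraction of frames with a continuous water path. Extend the best six to eight to 300 to 500 ns, saving water oxygens and protein Cαs every picosecond over several 10 ns stretches.

For analysis, centre the bundle and define a cylinder of length L spanning the lumen, the same length for every design. At each frame, sum the z displacements of waters inside it, correcting for periodic jumps, divide by L, and add that to a running total n. Fit the mean squared displacement of n over its linear range, typically 10 to 100 ps. Half the slope, per second, times 3.0 × 10⁻²³ cm³ gives pf. Aquaporin-1 is around 10⁻¹³ cm³/s and makes a good test of your script. Count full crossings too, since sloshing in a blocked pore can inflate pf.

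TIP3P diffuses over twice as fast as real water, so trust rankings over absolute values. I'd order three stable, consistently wet designs and one predicted to be dry as a control. If salt rejection matters, check the widest under voltage first. These runs can't establish that the peptides form pentamers, so compare predicted tetramers and hexamers before ordering.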